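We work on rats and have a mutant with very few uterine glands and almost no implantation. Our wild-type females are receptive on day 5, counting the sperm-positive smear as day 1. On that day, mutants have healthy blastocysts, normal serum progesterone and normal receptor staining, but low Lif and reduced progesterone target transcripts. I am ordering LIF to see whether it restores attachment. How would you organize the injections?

The conventional plan is to inject when wild-type females are receptive, but that assumes the mutant uterus is ready at the same time. LIF needs progesterone priming, and your transcripts suggest that priming is weak. If it is merely slow, a day 5 injection could fail in an animal that is rescuable later. Support for this comes from one mouse line, so both timing and doses need establishing in rats.

1. Profile before injecting. Collect mutants on days 5, 6 and 7 and compare them with day 5 controls. Try the progesterone targets Ihh, Hdc and Fst and the estrogen target Ltf, first checking which track receptivity in your wild-type rats.

2. Choose the day when mutants most resemble receptive controls. This is the decision that matters most. In mice, the sign is that low progesterone targets rise and high Ltf falls. A one-day lag would put your injection on day 6. If the targets never recover, postponement is unlikely to help.

3. Give LIF that morning and collect after blue dye the next day. The mouse dose is 50 µg intraperitoneally, so pilot a rat dose. Confirm attachment by COX2 staining around embryos.

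4. Collect vehicle-treated mutants on the same day, since some may attach unaided. If protein allows, add a day 5 LIF group to demonstrate the shift.

5. Assess Bmp2, Wnt4 and decidual structure at equal times after attachment. Normal site numbers can conceal poor decidualization.

6. If decidualization is weak, test longer priming by inducing diapause in both genotypes. Using an established rat protocol, ovariectomize before the preimplantation estrogen rise, maintain daily progesterone, and reactivate several days later with estradiol plus LIF. Score attachment after one day and decidualization after two and four days. Recovery would implicate insufficient priming, without showing that the rats can deliver litters.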